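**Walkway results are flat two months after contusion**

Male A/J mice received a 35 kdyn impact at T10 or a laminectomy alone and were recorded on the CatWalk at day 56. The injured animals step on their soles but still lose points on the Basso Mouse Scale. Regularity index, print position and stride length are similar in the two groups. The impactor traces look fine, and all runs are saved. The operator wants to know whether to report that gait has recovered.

Reporting recovery would mistake an insensitive readout for a healthy animal. Uninjured A/J mice already have short strides, abnormal print positions and a regularity index near 50%, so a mild contusion may barely move these measures. The persistent Basso deficit is your warning.

Reanalyze the saved runs for paw support.

1. Make girdle support the primary outcome. It equals 100 × time on only the two forepaws or only the two hindpaws / total time analyzed.
2. Make the percentage of time on all four paws secondary. Both measures can reveal redistributed weight even when step order is irregular.
3. Average at least three uninterrupted crossings per mouse.
4. Compare injured mice with concurrent A/J shams using two-sided tests.
5. Repeat the comparison with speed as a covariate, because slow walking increases multi-paw support.
6. Read the result alongside the Basso scores, and disclose the change of outcome.

The evidence for this ranking is limited to young adult males at about eight weeks. Confirm it in your next cohort, with the outcomes fixed beforehand.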